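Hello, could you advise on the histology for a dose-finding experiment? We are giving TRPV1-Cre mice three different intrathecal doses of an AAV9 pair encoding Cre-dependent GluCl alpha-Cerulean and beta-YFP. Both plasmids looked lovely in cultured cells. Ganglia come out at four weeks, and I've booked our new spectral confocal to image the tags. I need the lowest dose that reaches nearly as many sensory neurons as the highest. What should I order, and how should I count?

Order an RNAscope kit, an eGFP probe checked against your tag sequences, and positive and negative control probes before you cull. Tagged GluCl that shines in culture can be barely detectable in ganglia, even with antibodies. A better confocal cannot supply missing protein, and your dose curve could mostly reflect which cells scrape over the detection limit. Counting by mRNA avoids relying on that protein.

1. Add Cre-negative mice injected at each dose. Leak may vary with dose, and uninjected animals cannot show it.
2. Hybridise fixed, RNase-free cryosections, running both control probes alongside, then amplify, develop and add a neuronal costain.
3. Once the positive control confirms intact RNA, lock the confocal settings.
4. Put the cutoff two standard deviations above mean neuronal intensity on the negative-probe slides.
5. Score 300 or more neurons per animal and compare positive fractions across doses, showing leak beside each.

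The probe recognises both tags, so you cannot infer that a cell has both subunits. My caution about antibodies comes from limited, unquantified observations. If you'd prefer them, first confirm clear separation and agreement with hybridisation on adjacent sections, including your lowest dose.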